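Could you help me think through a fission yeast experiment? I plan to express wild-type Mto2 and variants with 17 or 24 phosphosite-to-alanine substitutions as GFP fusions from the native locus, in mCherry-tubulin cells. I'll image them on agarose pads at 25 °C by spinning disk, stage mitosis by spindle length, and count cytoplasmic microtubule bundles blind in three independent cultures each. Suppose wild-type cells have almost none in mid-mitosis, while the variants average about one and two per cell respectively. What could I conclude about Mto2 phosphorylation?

Let's go through what touches these cells, starting with GFP. Mto2 assembles with Mto1 into multimeric complexes, so a tag with a weak tendency to dimerize could help hold them together. But wild-type Mto2 carries the same tag at the same locus and still shuts down in mitosis. To explain our result, GFP would have to do almost nothing to the wild type while creating the whole phenotype in both variants, in graded fashion. It might adjust the size of the effect, but it is unlikely to be the cause. An untagged variant scored with mCherry-tubulin would settle that if needed.

Next we have mCherry-tubulin, the pad and the laser. Tagged tubulin can alter microtubule dynamics, while prolonged mounting or illumination can stress cells and delay mitosis. All three strains share these conditions, though, and the nearly empty wild-type cytoplasm shows that normal disassembly works under them. Fresh pads at 25 °C are gentle, and staging by spindle length keeps us clear of the normal late-mitotic arrays, provided we distinguish bundles from astral microtubules.

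Finally, the alanines do more than remove phosphates, since 17 or 24 substitutions could change folding or abundance. General damage to Mto2 should give fewer cytoplasmic microtubules, however, and we see activity retained. A large rise in protein level is possible, but a blot and interphase bundle counts would readily reveal it.

We could reasonably conclude that these sites are needed to fully switch off cytoplasmic microtubule formation in mitosis, supporting the model that multisite phosphorylation inactivates the Mto1/2 complex. The stronger 24-alanine phenotype suggests that the sites contribute cumulatively. The counts alone don't identify the kinase or critical sites, show that complexes disassemble, or separate new nucleation from persistence of old bundles. Time-lapse imaging would address that last point.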